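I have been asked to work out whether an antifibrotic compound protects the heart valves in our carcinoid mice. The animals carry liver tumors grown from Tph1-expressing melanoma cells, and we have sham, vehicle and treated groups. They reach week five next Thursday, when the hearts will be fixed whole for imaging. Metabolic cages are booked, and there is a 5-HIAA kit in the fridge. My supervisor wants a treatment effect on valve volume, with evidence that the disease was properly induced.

Before I can claim protection, I need to show that the vehicle mice had serotonin excess. The kit could mislead me. Although 5-HIAA is the standard in patients, it can stay near sham levels in these mice while the right valves thicken. Mice can also clear serotonin by glucuronidation, which is a possible but untested explanation. I will measure urinary serotonin itself, which can rise severalfold.

Blood is a poor fallback. Peripheral samples may show nothing, probably because the lungs clear serotonin first, and right ventricular puncture could damage the valves I need.

My plan is as follows.

1. I will check that we have about ten mice per group, since deaths, failed collections and imaging artifacts may leave seven.
2. I will set the dilution and quantification limit with pilot sham urine, expecting trace concentrations even in tumor bearers.
3. Each mouse will spend its last 24 hours in its own metabolic cage, and I will freeze the urine promptly.
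4. After thawing, I will centrifuge at 2,000 × g for ten minutes at 4°C and acidify to pH 2–3.
5. I will quantify unconjugated serotonin by C18 HPLC with electrochemical detection against 50–5,000 nM standards, and measure creatinine in the same sample.
6. I will calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] and compare vehicle mice with concurrent shams.
7. I will plot individual values against tricuspid and pulmonary volumes, confirm that the left valves are spared, and then compare valve volumes between treated and vehicle mice.

Smaller valves despite similarly raised serotonin would suggest protection at the valve. If serotonin also falls, the compound might be acting on the tumor.

The evidence for this readout is thin and other labs report mixed results, so I will check it by running the kit on spare aliquots. Flat 5-HIAA alone will not make me discard the cohort.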